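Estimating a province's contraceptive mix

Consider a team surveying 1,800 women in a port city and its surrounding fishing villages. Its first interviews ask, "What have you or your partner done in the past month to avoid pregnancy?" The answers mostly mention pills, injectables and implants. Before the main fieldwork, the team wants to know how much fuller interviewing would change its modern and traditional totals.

Hearing clinic methods mentioned often does not mean they are fully reported. Describe every unmentioned method to every woman and ask about it. Implant and injectable reports can double in some communities.

Compare weighted shares before and after these prompts. The modern gain is the change in modern-only use plus the change in combined modern and traditional use. Expect it to exceed the traditional gain when women are classified by their most effective method. When combined users also count as traditional, either may lead. Findings are not uniform, so verify the pattern in a local pilot.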